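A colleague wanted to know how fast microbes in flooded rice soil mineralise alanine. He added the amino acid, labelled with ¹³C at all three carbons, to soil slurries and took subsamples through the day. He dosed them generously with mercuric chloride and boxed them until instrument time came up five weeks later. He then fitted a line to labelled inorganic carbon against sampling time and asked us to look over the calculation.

Respiration cannot release more labelled carbon than the consumed substrate contained. His calculation never tests this limit, although cells can survive generous mercury doses and respire leftover alanine in storage. He should repeat the incubation, immediately freezing an unpoisoned aliquot at each time point, including zero, and measuring its labelled alanine. Any vial whose excess inorganic ¹³C exceeds 3 × (initial − remaining labelled alanine), beyond combined measurement error, should be reported and left out of the fit. This catches large storage artefacts, though small ones may remain.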